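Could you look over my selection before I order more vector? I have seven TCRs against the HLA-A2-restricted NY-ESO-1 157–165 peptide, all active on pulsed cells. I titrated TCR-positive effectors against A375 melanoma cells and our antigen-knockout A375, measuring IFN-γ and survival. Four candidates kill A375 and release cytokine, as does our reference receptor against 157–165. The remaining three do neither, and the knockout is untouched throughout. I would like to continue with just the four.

The customary move is to discard whatever fails on an antigen-positive tumor line, and its weakness is that expressing a protein does not guarantee adequate display of each epitope. It can mislead when no receptor against the epitope has ever responded to that line, or when the positive control recognizes a different peptide. Those cases call for targets with more antigen and another cellular origin.

Your reference receptor shares the candidates' epitope, and its response disappears with the knockout. Together with your four responders, that establishes A375 as an informative target. Go ahead with your selection, because you need no additional screening line to justify it.

1. Set aside the three inactive receptors.
2. Compare the other four at matched numbers of TCR-positive cells, favoring those that keep killing as effectors become scarce.
3. Separate close candidates by their function in purified, transduced CD4 cells, since multimer brightness is an unreliable guide.
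4. Order vector for the leaders and proceed to your normal specificity testing and confirmation on patient-derived tumor cells.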